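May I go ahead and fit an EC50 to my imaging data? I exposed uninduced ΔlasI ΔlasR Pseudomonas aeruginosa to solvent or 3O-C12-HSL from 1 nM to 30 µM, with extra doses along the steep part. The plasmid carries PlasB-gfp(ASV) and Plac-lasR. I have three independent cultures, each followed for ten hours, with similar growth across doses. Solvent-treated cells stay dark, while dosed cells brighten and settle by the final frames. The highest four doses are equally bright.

Yes. Chromosomal lasR is needed when Plac-lasR fails to supply receptor, which leaves a double mutant dark at every dose. That varies among labs and needs checking in each host, but your double mutant's signal-dependent glow already demonstrates complementation. Your settled traces and flat top doses also cover slow GFP(ASV) turnover and uncertain saturation.

Fit each culture's final intensities to F = baseline + amplitude × c^n/(EC50^n + c^n), with concentration c and slope n. Report the EC50 and its spread for your setup, alongside fraction ON.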